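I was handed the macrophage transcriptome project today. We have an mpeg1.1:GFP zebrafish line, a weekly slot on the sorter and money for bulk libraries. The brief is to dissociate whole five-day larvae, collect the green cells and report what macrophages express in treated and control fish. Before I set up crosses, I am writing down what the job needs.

What tells me that a green cell is a macrophage? Even this young, larvae have metaphocytes, dendritic-like cells, NK-like cells and neutrophils expressing *mpeg1.1*. Their GFP is real, so my autofluorescence gate will keep them, and changing proportions could masquerade as regulation. I need separate evidence of identity. I'll cross in red *mfap4* and collect double positives. That remedy is unproven here, so I'll check by qPCR that markers of each unwanted population fall, especially dendritic-like ones. Failing that, I'll sequence single cells and sum macrophage counts per replicate.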